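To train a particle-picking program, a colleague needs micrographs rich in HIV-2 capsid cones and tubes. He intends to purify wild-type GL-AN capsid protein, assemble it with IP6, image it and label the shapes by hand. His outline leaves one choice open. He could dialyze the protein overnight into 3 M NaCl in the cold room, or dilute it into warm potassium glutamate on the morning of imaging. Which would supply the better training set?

He should take the warm glutamate route. Dialyzing this protein into 3 M NaCl at 4 °C gives no detectable assembly even with IP6, which would leave him nothing to label. The anion is a likely but unproven reason for that failure, since the two routes also differ in temperature, buffer and mixing. NaCl at 3 M or above can support assembly, though unreliably.

The outline should specify the complete recipe: 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0, 1 mM IP6 and 200 µM protein, held at 37 °C for an hour. Assembly starts within minutes and produces cones, tubes and some spheres. A more acidic mixture would fill his training set mainly with spheres.

Not every lab sees the same behavior, so he should first run a small pilot, changing only the salt to 1 M sodium glutamate, 1 M NaCl or 3 M NaCl. He can track absorbance at 350 nm, then use stained grids to distinguish particles from aggregates. If 1 M NaCl matches glutamate in speed and shapes, either will serve. Otherwise, he should collect the training images from glutamate at pH 7.0.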